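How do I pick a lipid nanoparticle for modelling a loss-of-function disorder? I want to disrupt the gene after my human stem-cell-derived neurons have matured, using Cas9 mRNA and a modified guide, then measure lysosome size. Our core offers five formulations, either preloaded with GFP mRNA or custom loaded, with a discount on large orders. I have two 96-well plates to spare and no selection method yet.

Best answer: Notice that the ready-made samples contain something other than what you need delivered. Testing with an easy substitute finds whatever suits the substitute, and that can differ from what suits a more demanding load.

Here you'd find the best particle for one short RNA, while needing a long RNA and a guide together. Choose wrongly, and unedited neurons could dilute your lysosome phenotype until you miss it. In human neurons, the brightest GFP formulation really can edit much worse than one several times dimmer. It's probably a packaging or release effect, and how common it is remains unknown.

So select on editing. Order small custom batches of all five with Cas9 mRNA and your guide at 1:1 by mass. Try 125 ng total RNA per 20,000 cells and a lower dose, in triplicate, which takes thirty wells plus controls. Check survival and sequence after two weeks. Take the bulk discount only when a second particle batch and differentiation confirm your choice.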